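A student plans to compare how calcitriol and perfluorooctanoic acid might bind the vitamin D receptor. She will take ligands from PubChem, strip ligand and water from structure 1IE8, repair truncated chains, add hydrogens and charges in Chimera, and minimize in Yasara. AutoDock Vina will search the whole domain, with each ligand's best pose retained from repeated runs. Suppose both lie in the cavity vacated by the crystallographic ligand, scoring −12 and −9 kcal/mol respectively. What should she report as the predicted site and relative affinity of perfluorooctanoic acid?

The obvious reading is that perfluorooctanoic acid (PFOA) is predicted to occupy the same pocket as calcitriol, but to bind less tightly.

That would be undermined if the preparation or search had steered the ligands to a false site, for example because repair or minimization distorted the pocket. Calcitriol provides a built-in check. Its true binding site is known, and a search of the whole domain returned it to that cavity with a strong score. PFOA was equally free to settle elsewhere, yet its best pose lay there too. A misplaced site is therefore not a good reason to doubt this result.

The straightforward reading holds. She should report that PFOA is predicted to bind in the receptor's canonical ligand-binding pocket, with weaker affinity than calcitriol (−9 versus −12 kcal/mol). The 3 kcal/mol gap nominally corresponds to roughly 100- to 200-fold weaker binding, although Vina scores are approximate enough that she should present the ranking as her main finding: the same predicted site, with PFOA the weaker ligand.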